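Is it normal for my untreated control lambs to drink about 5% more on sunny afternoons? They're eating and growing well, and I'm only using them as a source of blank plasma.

Yes, that's entirely normal. Lambs drink more in sunny weather to replace the water they lose keeping cool, and 5% is well within ordinary daily variation. It won't affect their suitability as a source of blank plasma, so keep shade and fresh water available and collect as planned.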